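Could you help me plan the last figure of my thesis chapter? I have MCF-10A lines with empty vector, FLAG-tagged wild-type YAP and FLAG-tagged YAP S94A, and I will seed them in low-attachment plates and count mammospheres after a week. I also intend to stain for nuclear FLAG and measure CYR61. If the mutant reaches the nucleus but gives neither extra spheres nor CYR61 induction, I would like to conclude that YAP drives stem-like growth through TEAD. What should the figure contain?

The usual approach is to credit TEAD with whatever S94A abolishes, and its flaw is that the mutation also weakens YAP's association with serum response factor. Nuclear staining and loss of CYR61 induction cannot show that other interactions are intact. Your assay is one where this matters: in MCF-10A, S94A induces neither mammospheres nor IL6, but depleting TEAD under wild-type YAP overexpression increases both.

Build the figure around depletion. Give your wild-type YAP line either control shRNA or shRNA against TEAD1, TEAD3 and TEAD4 together. Do the same with your vector line, because lowering TEAD also affects what it does without YAP and may move the baseline. Verify that CYR61 and ANKRD1 fall after knockdown in the YAP line. Then count spheres in all four groups, comparing YAP with vector under each shRNA.

Expect sphere induction to survive. Keep the S94A panel as evidence that the mutated region is needed, and if YAP still adds spheres after knockdown, remove "through TEAD" from your conclusion.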